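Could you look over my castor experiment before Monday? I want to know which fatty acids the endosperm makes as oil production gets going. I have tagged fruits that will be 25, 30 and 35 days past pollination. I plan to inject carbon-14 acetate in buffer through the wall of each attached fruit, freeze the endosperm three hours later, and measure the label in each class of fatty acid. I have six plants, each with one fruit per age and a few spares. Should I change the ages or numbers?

Keep your ages and numbers, and go ahead on Monday.

Injecting young castor seeds is a problem when they receive Agrobacterium and must then stay on the plant for about three weeks. Those treated at 20–30 days nearly all abort, so such experiments are done at about 40 days, with more than twice as many fruits as are needed at harvest. Your tissue goes into the freezer after three hours. Abortion takes days, so it cannot remove your samples, and moving to older fruits would miss the transition you want to see.

1. Open a spare fruit of each age to confirm its stage and judge the needle depth. Practice with dye to find a small volume that stays in the endosperm.
2. Treat one fruit per age on each plant, in random order and at a similar time of day. Stagger the injections so that every harvest can be punctual.
3. Deliver the same tracer dose to each seed, following your local radiation rules, and note any leakage.
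4. Harvest an extra fruit of each age immediately after injection to provide a background control.
5. At three hours, dissect and weigh the endosperm quickly, then freeze it in liquid nitrogen.
6. Quench lipases in hot isopropanol, extract the lipids, and wash out unincorporated acetate. Prepare methyl esters, separate them by thin-layer chromatography beside standards, and count each band.
7. Subtract background and express each class as a share of total labeled fatty acids. Compare ages with plant as a blocking factor, averaging any seeds from the same fruit.

Read the results as showing what the tissue made from acetate during those three hours. Your few spares should cover practice and leaking injections.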